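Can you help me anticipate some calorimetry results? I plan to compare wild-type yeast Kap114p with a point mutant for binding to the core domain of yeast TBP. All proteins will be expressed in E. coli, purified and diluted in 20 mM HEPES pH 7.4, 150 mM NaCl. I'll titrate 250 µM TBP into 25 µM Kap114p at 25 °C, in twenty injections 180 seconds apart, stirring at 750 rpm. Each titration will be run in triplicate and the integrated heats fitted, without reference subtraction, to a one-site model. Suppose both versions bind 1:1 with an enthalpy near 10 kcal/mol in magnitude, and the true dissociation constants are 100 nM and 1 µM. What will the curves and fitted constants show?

Let's follow the TBP from syringe to fitted heat. Assuming a 200 µL cell and 2 µL injections, each shot delivers 0.5 nmol into about 5 nmol of Kap114p. Early shots should bind almost completely and give roughly 5 µcal each. You reach equivalence around the tenth injection and finish near a molar ratio of two.

Every shot also produces dilution and mixing heat, which your fit will count as binding. With matched buffers, I would roughly expect a few tenths of a microcalorie or less. That can bias the enthalpy and affinity somewhat, especially for the mutant, whose tail is less distinct from background. Hiding a tenfold difference would take background amounting to a substantial share of the binding heat, which is unlikely here. The late injections will reveal any sizeable offset, and you can include it as a fitted constant.

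Some TBP might also be unavailable on arrival, because the core domain can dimerise or aggregate at high concentration. Inactive material would mainly shift the apparent stoichiometry and enthalpy. Reversible dimerisation could add heat and weaken the apparent affinities, but both Kap114p versions face the same competition, so their order should survive. Very slow dissociation would show as peaks that fail to return to baseline within 180 seconds.

You should therefore see two well-defined sigmoidal curves with midpoints near a molar ratio of one and similar initial heats. The ratio of cell concentration to dissociation constant is 250 for the tighter binder and 25 for the weaker, both within the useful fitting range. Assuming wild type is the tighter one, it will switch sharply over two or three injections, while the mutant will give a rounder transition. The fits should return roughly 100 nM and 1 µM, with enthalpies near 10 kcal/mol in magnitude, clearly resolving the approximately tenfold difference.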